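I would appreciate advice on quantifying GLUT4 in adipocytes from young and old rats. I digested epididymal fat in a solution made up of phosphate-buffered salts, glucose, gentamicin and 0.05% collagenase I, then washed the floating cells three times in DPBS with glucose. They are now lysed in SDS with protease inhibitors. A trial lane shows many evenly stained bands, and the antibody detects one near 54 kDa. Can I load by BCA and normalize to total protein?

BCA and membrane stains respond to any protein present, so they represent cellular material only when nearly all that protein comes from the cells. In adipocyte work this fails when isolation buffers contain BSA, which can outlast washing, inflate the measured load and create a false band at 60–65 kDa. Your digest and washes contained no albumin, so there was none to carry over from them. Go ahead with BCA loading and total protein normalization.

1. Centrifuge the lysates for 10 minutes at 14,000 × g. Draw off the aqueous phase without disturbing the fat, since lipid can interfere with the assay.
2. Measure protein by BCA, preparing the standards in a matching concentration of SDS.
3. Run pooled lysate at loads from 2.5 to 20 µg. For both the stain and GLUT4, divide each lane's fraction of the summed signal by its fraction of the summed load. Values close to 1 show a proportional response. Agreement among replicates is not enough, because saturated signals also agree.
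4. Load about 10 µg per sample, provided that falls within the proportional range. Put young and old animals on every gel, and include the pooled lysate if you need several gels.
5. Transfer, then record total protein on the membrane straight away, before blocking.
6. Block, probe for GLUT4, and capture an unsaturated exposure.
7. Subtract background and divide each GLUT4 band by the total protein signal in its lane. For multiple gels, divide that value by the corresponding value for the pooled lane.
8. Compare the age groups, treating each rat as one biological replicate.

Your band is where GLUT4 is expected, and with an ordinarily validated antibody you can read it as such. The lysates you already have are suitable for this comparison.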